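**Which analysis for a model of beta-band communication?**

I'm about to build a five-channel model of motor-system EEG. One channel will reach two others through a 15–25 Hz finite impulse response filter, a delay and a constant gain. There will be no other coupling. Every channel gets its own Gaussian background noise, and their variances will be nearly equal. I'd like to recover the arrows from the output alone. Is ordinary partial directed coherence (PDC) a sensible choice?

**Best answer**

It is. One driver with two targets might remind people of a simulated case in which PDC returns a thicket of false arrows despite surrogate testing. That case involves quadratic coupling, though. Experience with it varies from lab to lab, so if you ever add a squaring stage, count the false arrows over repeated runs with and without it.

What settles your question is the path you describe. Your filter, delay and constant gain are all linear operations, and so is their combination. With Gaussian channels of nearly equal variance, PDC is on home ground.

Someone may suggest partial mutual information on mixed embedding, which is useful for broadband nonlinear coupling. It performs poorly when influence is confined to a frequency band, so its disagreement would be no reason to abandon PDC here. A low-frequency link can elude both measures, but yours sit in the beta range.

Fit a multivariate autoregressive model with enough lags to cover the filter and delay. Then compute PDC, test it at p < 0.05 against 100 phase-shuffled surrogates, and report the significant arrows in your band.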